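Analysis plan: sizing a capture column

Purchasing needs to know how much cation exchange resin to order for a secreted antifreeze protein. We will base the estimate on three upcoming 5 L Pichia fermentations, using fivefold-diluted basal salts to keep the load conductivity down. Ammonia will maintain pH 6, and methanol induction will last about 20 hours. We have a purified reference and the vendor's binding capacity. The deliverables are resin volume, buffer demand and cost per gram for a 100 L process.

The ammonium reserve in basal salts is set by how much phosphoric acid the ammonia has to neutralize. In mM, it is roughly 1.1 × phosphoric acid − KOH + ammonium from added salts, so fivefold dilution leaves about 70 instead of 350. Control of pH does not guarantee replenishment. Such cultures can lose their entire product to abrupt proteolysis, which would make both the resin order and the cost estimate meaningless. Every pilot will therefore be supplemented before inoculation.

1. Each liter will contain 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH, plus glycerol and trace salts.
2. We will dissolve 25 g ammonium chloride in each 5 L batch before titrating with ammonia. Waiting for a bad daily sample would risk irreversible loss.
3. Ammonium assays and supernatant collection will run every three hours from the start of glycerol feeding. A trend toward exhaustion will prompt an early addition.
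4. Reducing gels will expose cleavage that disulfides might conceal. We will treat a vanishing band as breakdown and select the harvest with the most intact protein. Breakdown despite ample ammonium will lead us to try briefer induction and lower cell density.
5. The supplement adds around 12 mS/cm initially, so we will budget for dilution or diafiltration and measure binding capacity in that conditioned feed. We will assume no savings from a smaller dose until a comparison run shows intact product.
6. Resin volume will equal intact titer times supernatant volume, divided by working capacity. Buffer demand will include feed conditioning, and cost per gram will use recovered intact protein.

Support for the dose is limited to a few similar proteins in slow methanol-utilizing strains, and the mechanism is unconfirmed. If production is denser or longer than the pilots, we will repeat the time course and reassess nitrogen, phosphate, potassium and magnesium before ordering.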